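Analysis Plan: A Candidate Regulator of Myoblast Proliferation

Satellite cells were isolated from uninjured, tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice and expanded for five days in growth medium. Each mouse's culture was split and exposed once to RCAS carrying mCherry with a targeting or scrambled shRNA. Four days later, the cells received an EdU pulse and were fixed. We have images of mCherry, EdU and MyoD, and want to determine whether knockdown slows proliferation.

These images arise from cells that activated during isolation, entered the cell cycle in culture, and then took up a vector that favors dividing cells.

That preference complicates delivery when a study must preserve quiescence, because stimulating division destroys the state under test. Such work can use repeated tail-vein injections of concentrated RCAS in uninjured mice, with a labeling pilot because experience across labs is mixed. Our cells had spent five days in growth medium, and proliferation is the outcome of interest. Ordinary infection in the dish is therefore appropriate, and we will use the standard analysis.

An observer blinded to treatment will divide the number of EdU+ mCherry+ cells by the number of all mCherry+ cells in each well. We will average wells within each mouse and treatment, then compare hairpins with a paired test, reporting the mean difference and its 95% confidence interval. We will also check that infection rates are similar and confirm knockdown in parallel wells. Widespread MyoD is expected in growing myoblasts and will not be grounds for excluding controls.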